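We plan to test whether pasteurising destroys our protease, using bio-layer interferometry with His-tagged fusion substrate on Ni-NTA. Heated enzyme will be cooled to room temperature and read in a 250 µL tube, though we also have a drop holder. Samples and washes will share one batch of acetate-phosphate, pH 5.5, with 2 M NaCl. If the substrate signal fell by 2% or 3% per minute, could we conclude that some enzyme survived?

Buffer mismatch is the usual worry with a moving trace, but your single batch removes it. I would look at how much liquid surrounds the sensor. Material shed into a small space can act back on its source, whereas ample liquid dilutes it away. In flow coating of graphite, for example, very slow flow thins the film, probably because leftover iodine collects and consumes the film-building radicals.

Your sensor sheds uncut substrate, since acid weakens the tag's grip, and the tube lets it drift off. That alone costs about 2.5% per minute, so you could be crediting dead enzyme with activity.

For you, confinement helps. Net leaching at pH 5.5 essentially stops in a 4 µL drop, most likely through rebinding. Wash for 60 seconds in the tube and 30 seconds in a fresh drop, then swap that drop for 4 µL of heated enzyme. Expect a level baseline, and claim survival only if the sample falls reproducibly faster than buffer alone in a drop.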